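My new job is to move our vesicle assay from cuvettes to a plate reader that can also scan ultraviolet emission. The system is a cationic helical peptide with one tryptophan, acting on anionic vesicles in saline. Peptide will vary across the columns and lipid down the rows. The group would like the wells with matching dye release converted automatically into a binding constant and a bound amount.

Tryptophan emission typically moves from about 355 to 330 nm on entering a membrane, so a dye-free twin plate offers another route to binding. I want one because leakage coefficients for L18W-PGLa on POPE:POPG are up to roughly eight times the spectral ones. Changing instruments gives me no reason to expect agreement, nor any clue which to believe.

After confirming the shift, I'll mix, wait an hour, excite at 280 nm and subtract vesicle-only wells. Each scan gets two log-normal bands, with free position and width pinned to a peptide standard. Scaling the standard's concentration by the free-amplitude ratio gives F. From total peptide P and lipid L, I get bound ratio x = (P − F)/L and apparent K = x(55.3 M)/F. I'll need the whole grid, given that K can climb and dip along either axis.

First, though, three compositions must go through both readouts and ultrafiltration under matched conditions, with a lipid-free recovery sample. The script will take bound amounts from the scans only if the filtrates back them up. Otherwise I'll feed it separation data.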